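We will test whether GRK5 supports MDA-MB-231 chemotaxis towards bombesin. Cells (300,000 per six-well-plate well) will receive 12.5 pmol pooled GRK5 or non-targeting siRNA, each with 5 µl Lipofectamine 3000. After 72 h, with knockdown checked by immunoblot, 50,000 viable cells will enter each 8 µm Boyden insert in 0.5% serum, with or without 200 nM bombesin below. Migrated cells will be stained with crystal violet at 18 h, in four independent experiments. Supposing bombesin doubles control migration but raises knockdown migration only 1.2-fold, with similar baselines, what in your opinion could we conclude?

If this result turned out to be misleading despite a good immunoblot and a well-behaved control, where would I look? I would first consider the transfection, since cationic lipid can stress cells and change their motility. But both groups receive the same lipid dose, the controls still double their migration with bombesin, and the baselines are similar. The lipid would have to suppress the bombesin response only in the GRK5 group, so I can dismiss it as the explanation. Equal viable seeding and similar baselines also argue against general sickness.

What those controls cannot see is silencing of another gene by the GRK5 sequences. The blot shows that GRK5 fell, but says nothing about what else did. However, 12.5 pmol in roughly 2 ml is only about 6 nM, divided among several duplexes, which limits seed-mediated effects. An off-target effect would also need to remove most of the bombesin response while sparing basal movement. That is possible, but I think it considerably less likely than an effect of GRK5 loss. Rescue with siRNA-resistant GRK5 would be the strongest confirmation.

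I also wonder about direction, because a small peptide diffuses across the insert and its gradient weakens over 18 h. Some of the extra migration could be stimulated random movement. That would refine the description without removing the dependence on GRK5, and a condition with bombesin on both sides would distinguish the two.

I would conclude that GRK5 supports migration of MDA-MB-231 cells towards bombesin, with little effect on basal migration. Knockdown cuts the bombesin-induced increase from 100% to 20% above baseline, a loss of about 80% of the response. The experiment does not show whether GRK5 acts directly on the receptor or further downstream.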